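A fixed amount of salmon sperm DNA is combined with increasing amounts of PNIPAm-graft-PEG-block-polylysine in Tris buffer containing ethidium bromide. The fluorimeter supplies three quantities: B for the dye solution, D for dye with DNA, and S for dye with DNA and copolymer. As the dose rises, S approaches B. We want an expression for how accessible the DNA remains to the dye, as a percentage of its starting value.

Conventionally one takes S − B, which wrongly assumes that polymer leaves the background untouched. This copolymer can quench a fraction q of it, perhaps a quarter, though that value is uncertain and needs measuring.

Writing A for the signal from accessible DNA gives S = A + (1 − q)B. Thus, when S equals B, a signal A = qB remains hidden.

An identically treated, DNA-free mixture of polymer and dye measures P = (1 − q)B directly, so prepare one for each concentration. Then A = S − P, and dividing by the polymer-free reference gives approximate accessibility as 100 × (S − P)/(D − B).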